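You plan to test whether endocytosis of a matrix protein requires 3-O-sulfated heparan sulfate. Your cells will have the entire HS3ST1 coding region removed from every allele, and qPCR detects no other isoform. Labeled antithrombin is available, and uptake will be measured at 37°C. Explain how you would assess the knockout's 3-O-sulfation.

Model answer: Residual enzyme from incomplete editing is the usual worry, but no coding sequence remains. The real difficulty is proving a diverse class absent with a probe for part of it, since members lacking the recognized feature give no signal. Short PCR targets miss papillomavirus integrations for this reason, responding only to disruptions within their own span.

Antithrombin similarly surveys only certain motifs. Staining would exaggerate depletion, and normal endocytosis could be mistaken for independence from 3-O-sulfate.

Even together, undetectable transcripts and background staining don't demonstrate absence, as most measured 3-O-sulfated material can remain. Purify heparan sulfate from parent and knockout, add carbon-13 standards for several motifs, and digest with heparin lyases I and II. Quantify by LC-MS/MS, including the tetrasaccharides that routine analysis omits. If endocytosis is unchanged, conclude only that the structures which disappeared are unnecessary.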